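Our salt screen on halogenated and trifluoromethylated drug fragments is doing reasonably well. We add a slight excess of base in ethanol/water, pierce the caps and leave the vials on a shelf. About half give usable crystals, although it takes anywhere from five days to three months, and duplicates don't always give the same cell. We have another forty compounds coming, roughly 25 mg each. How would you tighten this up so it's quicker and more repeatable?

I'd replace open evaporation with measured stoichiometry, sealed vials and seeding. With pierced caps, the solvent composition drifts as ethanol leaves, and excess base takes up CO₂. Your differing cells are most likely hydrates, solvates or polymorphs, followed by different salt ratios. However, weeks in aqueous base can also hydrolyse esters and amides, displace activated heteroaryl halides, and convert susceptible CF₃ groups to COOH, notably on ortho or para phenols and some NH azoles. An aryl CF₃ para to a urea or similar NH may also convert, even in a mildly basic carboxylate salt, though how often is uncertain.

Check a few mismatched pairs first. Solve both structures, and run fluorine NMR or LC-MS on the oldest mother liquors. An intact compound points to a difference in solid form, while fluoride or new products (23.998 Da lighter for CF₃ becoming COOH) mean you need milder base, drier solvent and less time. If a CF₃ looks disordered in a slowly grown crystal, omit the fluorines and inspect the difference map before splitting them, since a disorder model can hide the change. Two peaks around a planar carbon suggest carboxyl, which you can confirm by mass spectrometry of washed crystals.

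For the new compounds, dispense eight 2 mg portions from a stock solution and dry them down, keeping the rest for repeats. Add 1.0 equivalent of fresh, standardised base per acidic group, choosing one whose conjugate acid has a pKa at least two to three units above the fragment's. Run four conditions in duplicate, starting at about 50 to 100 µL each. I'd cool from 50 to 5 °C at about 0.1 °C per minute in both 95% ethanol and 90% isopropanol, and set up vapour diffusion of MTBE into methanol and acetone into water. Skip the heating and favour dry solvents for sensitive fragments, and keep the diffusion vials at a steady 20 °C.

Inspect under crossed polarisers on days 1, 3, 7 and 14, then stop. Concentrate clear solutions, dilute those that give powder, and cycle oils between 5 and 40 °C. Once anything crystallises, use it to seed a fresh, just supersaturated solution, which is your best route to getting the same cell quickly.

Pilot this on five previous compounds, including two troublesome ones. Compare reduced cells measured at the same temperature, since some apparent differences may just be different settings.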